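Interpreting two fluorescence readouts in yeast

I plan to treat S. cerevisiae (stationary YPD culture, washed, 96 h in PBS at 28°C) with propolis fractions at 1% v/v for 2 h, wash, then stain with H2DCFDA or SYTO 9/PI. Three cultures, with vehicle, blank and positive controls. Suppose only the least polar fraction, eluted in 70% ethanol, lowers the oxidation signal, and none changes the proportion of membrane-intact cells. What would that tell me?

The H2DCFDA signal requires the probe to enter cells, lose its acetates to esterases, become oxidised and stay inside. SYTO 9/PI reports whether membranes exclude propidium. An inactive fraction should match the vehicle in both assays, provided that vehicle includes the 0.7% ethanol delivered with the least polar eluate.

A lower signal without less oxidation could come from retained material quenching the dye or impairing its loading. Optical interference would need appreciable absorption around 490 to 525 nm, whereas propolis flavonoids and phenolic esters absorb mainly in the ultraviolet, and washing removes most free extract. Leakage from damaged cells would require membrane damage that PI should reveal. Altered esterase activity or efflux remains possible, though nothing here points to it, and fluorescein diacetate staining would check both.

Starved cells are also more stress-resistant than growing ones, so they might tolerate a fraction that inhibits growth. That limits extrapolation, but it cannot create a difference between fractions tested on equally starved cells. The absence of division actually helps by keeping cell numbers comparable.

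The likeliest reading is that the 70% ethanol fraction contains compounds that lower intracellular oxidation without detectable membrane damage at this dose over two hours. This fits less polar phenolics entering cells or membranes and persisting through the wash. The other fractions may still contain good chemical antioxidants that are poorly taken up or less concentrated. Comparing phenolic content and cellular uptake across fractions would be the useful next step.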